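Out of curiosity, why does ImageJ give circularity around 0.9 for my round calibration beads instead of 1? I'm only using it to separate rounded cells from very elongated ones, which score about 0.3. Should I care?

You needn't care for this purpose. About 0.9 is normal for a round object in ImageJ, and it leaves plenty of room to distinguish rounded cells from those scoring 0.3.

Circularity is 4π times the area divided by the perimeter squared. A thresholded bead has a staircase edge made of square pixels, and ImageJ's estimate of that perimeter comes out slightly longer than the true smooth circumference. Because the perimeter is squared, an overestimate of just 5% brings the score down to about 0.9. More magnification won't necessarily remove this, since the edge is still made of pixels.

I'd start with a cutoff around 0.6, check it by eye on a few dozen cells, and keep magnification and thresholding consistent between samples. If some rounded cells score low because their outlines are ragged or spiky, use aspect ratio instead, which is much less sensitive to edge roughness. You get it alongside circularity by ticking Shape descriptors under Analyze, Set Measurements.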